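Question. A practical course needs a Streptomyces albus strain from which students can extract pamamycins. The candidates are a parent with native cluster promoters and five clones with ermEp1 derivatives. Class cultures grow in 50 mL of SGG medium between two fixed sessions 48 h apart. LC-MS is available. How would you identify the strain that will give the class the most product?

Model answer. Strains with different promoters may keep different schedules, and judging unlike candidates at one setting underrates those whose best lies elsewhere. Indeed, ermEp1 derivatives can shift the onset of pamamycin production from about 12 h to about 24 h and prolong it by days. A search for the highest attainable yield would need timing, strength and operon balance measured separately.

However, a common setting misleads only if the candidates could be used at some other setting. The class must harvest at 48 h. A clone that overtakes the parent on the fourth day offers these students no advantage, so any delay is properly part of its score.

Grow all six strains in triplicate under class conditions, extract once at 48 h, and choose the highest total pamamycin per flask.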